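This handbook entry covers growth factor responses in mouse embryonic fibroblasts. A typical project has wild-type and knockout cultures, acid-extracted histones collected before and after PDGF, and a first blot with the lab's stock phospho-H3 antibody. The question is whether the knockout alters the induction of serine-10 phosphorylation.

1. Make anti-H3K9me2S10ph your main probe, with conventional H3S10ph and total H3 on parallel blots. In starved human fibroblasts, EGF-induced phosphorylation appears on K9-dimethylated tails, which many conventional antibodies miss. Both genotypes could thus look falsely unresponsive.
2. Dot unmodified, K9me2, S10ph and K9me2S10ph peptides onto nitrocellulose at 0.5 and 1 µg, and test both phospho antibodies. Require the dual-mark antibody to recognize its target alone. Phosphatase controls cannot reveal masking.
3. Starve for about 24 hours and compare cell cycle profiles, because extra mitotic cells inflate the dual mark.
4. Sample several times around 30 minutes, since the response is transient.
5. Block in BSA and find each antibody's linear range, because the dual mark is scarce.
6. Normalize to total H3, then divide by that genotype's mean normalized vehicle value. Keep the marks separate, as different antibodies' intensities are not comparable.
7. Examine both marks in wild-type cells before judging the knockout. Evidence across labs is mixed, and mouse cells given PDGF may behave differently.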